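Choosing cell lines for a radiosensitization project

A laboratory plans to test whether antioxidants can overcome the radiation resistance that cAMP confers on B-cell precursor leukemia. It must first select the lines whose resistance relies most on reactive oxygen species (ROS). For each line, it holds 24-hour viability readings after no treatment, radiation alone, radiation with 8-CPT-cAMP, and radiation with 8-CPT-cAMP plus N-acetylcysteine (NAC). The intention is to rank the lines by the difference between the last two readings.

Such a ranking may chiefly reflect sensitivity to a drug interaction. In this leukemia, NAC and 8-CPT-cAMP are individually tolerated but together induce apoptosis without radiation. With 100 μM agonist, expect about a third or more of the cells to die at 10 mM NAC, and most to die at 30 mM. Ascorbate scavenges ROS without doing this, so the killing appears to have another basis. EPAC signaling and sustained calcium elevation are implicated, although the mechanism is unsettled. Background subtraction cannot salvage the readings, and they should be collected again as follows.

1. Establish compatibility in every line. Expose unirradiated cells to vehicle, agonist, ascorbate and their combination. Reject the scavenger wherever the combination is clearly more toxic than either component. This step matters most, because a scavenger tested alone cannot reveal an interaction.
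2. Prepare the same four groups at 4 × 10⁵ cells/mL, giving 100 μM ascorbate for one hour before 100 μM 8-CPT-cAMP.
3. After 45 minutes, irradiate half of each group. A dose of 10 Gy kills roughly a third of REH cells, but other lines may need adjustment.
4. Two hours later, use CellROX Green to establish that ascorbate suppresses treatment-induced ROS. Include a 30-minute exposure to 25–50 μM hydrogen peroxide, with and without ascorbate.
5. At 24 hours, determine viability by propidium iodide exclusion and inspect the unirradiated combination again.
6. Calculate K = 1 − (irradiated viability / matched unirradiated viability). Baseline protection is K(vehicle) − K(agonist), and protection under scavenging is K(ascorbate) − K(combination).
7. Shortlist the lines in which both ROS and protection decline, order them by the protection lost, and confirm with a second compatible scavenger.

The shortlist may be empty, since protection can persist while ROS falls. Any ranking also applies only to the agonist tested, and a change of agonist requires a fresh compatibility check.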